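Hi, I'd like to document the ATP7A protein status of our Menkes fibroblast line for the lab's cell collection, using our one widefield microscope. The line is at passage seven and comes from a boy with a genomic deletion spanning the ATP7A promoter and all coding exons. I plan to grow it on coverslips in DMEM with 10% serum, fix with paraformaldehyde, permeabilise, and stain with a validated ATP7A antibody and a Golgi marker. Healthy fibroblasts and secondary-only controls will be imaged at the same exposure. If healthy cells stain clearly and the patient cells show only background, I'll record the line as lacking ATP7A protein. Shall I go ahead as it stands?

The main danger in recording an absence by immunofluorescence is that a little protein, or a truncated form missing the epitope, goes unseen. That would matter for a splice, missense or nonsense variant, where residual ATP7A is a real possibility. Your donor, however, is a boy, so he has a single copy of this X-linked gene, and the deletion removes its promoter and every coding exon. There is no template for either a full-length protein or a fragment. The staining is confirming what the genotype already requires, so the detection limit of a widefield microscope carries little weight.

Copper in the medium could also affect the picture, because ATP7A leaves the trans-Golgi network when copper rises, and Menkes fibroblasts accumulate it. A dispersed protein can look fainter than a concentrated one. But redistribution needs protein to redistribute, so it cannot give you a false negative here, and there is no reason to add a chelator. Ordinary DMEM with serum should leave a recognisable perinuclear signal in the healthy cells.

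A failed stain is covered by your controls. Healthy fibroblasts show that the antibody and fixation work, the Golgi marker shows that antibodies can reach that compartment in the patient cells, and the secondary-only samples define background at the same exposure. Cross-reaction with ATP7B or another protein would add signal, so it could prevent you from meeting your criterion but would not produce a misleading blank. The same is true of a mix-up with a healthy line. Nor can seven passages restore a deleted gene.

I see no realistic risk that this plan would lead you to mislabel the line, so go ahead as it stands. If the healthy cells stain clearly and the patient cells show only background, record it as lacking ATP7A protein, consistent with its deletion.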